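Channel blockers are meant to reveal how much calcium enters a dendrite through each channel type. However, T-type blockers also lower the voltage spike that opens other channels, so the lost signal probably overstates the T-type share. Local voltage must be measured alongside calcium.

Endocytosis inhibitors are meant to identify how DNA nanoparticles enter cells. For unknown reasons they can also leave fewer particles on the surface, so attachment must be measured alongside uptake. The cases share a logic: the drug alters a condition that the comparison assumed was constant.

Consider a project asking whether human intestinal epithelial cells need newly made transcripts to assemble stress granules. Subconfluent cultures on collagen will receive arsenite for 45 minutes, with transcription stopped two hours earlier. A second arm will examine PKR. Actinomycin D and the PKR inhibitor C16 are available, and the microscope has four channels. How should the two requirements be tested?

The assumed constant here, corresponding to spike height or attachment, is the cytoplasm's stock of RNA-binding proteins. If a drug enlarges it, released mRNA may stay soluble, creating a false requirement for new transcripts or PKR.

In rat kidney epithelial cells, both drugs move nuclear HuR and TIA-1 into the cytoplasm and suppress granules. An hour's pretreatment with 5 μM C16 largely abolishes them with eIF2α phosphorylation unreduced, although arsenite mainly uses another kinase, HRI. The link to relocation is correlative, and intestinal cells need their own check.

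Assign the channels to DNA, endogenous YB-1, HuR and phospho-eIF2α. Vary each drug's dose and timing, with and without arsenite, and plot YB-1 granule signal against the nuclear-to-cytoplasmic HuR ratio. Because HuR is only an indicator, it cannot supply a numerical correction. Seek conditions that inhibit the target without lowering the ratio. If none exists, deplete PKR genetically and report the transcription question as unresolved.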